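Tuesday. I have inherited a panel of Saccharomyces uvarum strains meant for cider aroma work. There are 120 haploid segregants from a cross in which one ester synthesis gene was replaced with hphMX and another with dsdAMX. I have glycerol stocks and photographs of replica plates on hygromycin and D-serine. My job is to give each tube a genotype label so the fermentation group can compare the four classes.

I could copy labels straight off the photographs, but the two selections don't deserve equal trust. In S. cerevisiae, growth on D-serine can misreport the genotype much more often than antibiotic resistance does. That rests on little evidence, and I have no figure for uvarum. Since selection depends on uptake and nitrogen source, I can imagine mistakes in either direction.

Would counting growers reassure me? Only slightly, because swapped labels can leave the totals even. The parental patches speak for just two backgrounds. Meanwhile, mixed-up classes would blur real aroma differences.

So all 120 stocks get colony PCR at the dsdAMX locus. I'll design a shared flanking primer against uvarum, with partners in the cassette and the intact gene giving different lengths. Each run gets both parents and a template-free tube. No product means repeating, and two products mean restreaking and checking ploidy. For hphMX I'll sample about 30 across the classes, expanding to all if I confirm a mistake.

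Where gel and photograph conflict, I'll retest single colonies. Anything still doubtful gets labeled as unknown.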